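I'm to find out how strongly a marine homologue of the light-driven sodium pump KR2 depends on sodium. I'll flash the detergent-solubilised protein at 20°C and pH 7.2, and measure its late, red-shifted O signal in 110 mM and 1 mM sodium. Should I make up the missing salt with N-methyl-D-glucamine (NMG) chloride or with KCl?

Either way, my baseline gets a large dose of something I'm assuming does nothing. If it acts even a little like the treatment, the gap between them narrows. Mouse optogenetics has this trouble: light during a maze test can erase novelty preference even in controls with no light-sensitive protein, possibly by distracting them, leaving no deficit to detect.

Here the substitute ion would be about a hundred times as abundant as the remaining sodium, so even a poor substrate could contribute. I'd underestimate the sodium dependence and credit the leftover signal to trace sodium or protons.

KR2 itself can pump potassium weakly, which probably explains a small O signal that 1 mM sodium alone barely gives at neutral pH. Labs disagree about this, and for my homologue it's only a suspicion to test.

So I'll use NMG for the baseline and run potassium as a separate candidate, both with 1 mM sodium at equal pH and ionic strength. If potassium gives more signal, I'll titrate it at fixed sodium and check transport by voltage clamp. Should O vanish in NMG, I won't call that proton pumping, since its amplitude can change while transport doesn't.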